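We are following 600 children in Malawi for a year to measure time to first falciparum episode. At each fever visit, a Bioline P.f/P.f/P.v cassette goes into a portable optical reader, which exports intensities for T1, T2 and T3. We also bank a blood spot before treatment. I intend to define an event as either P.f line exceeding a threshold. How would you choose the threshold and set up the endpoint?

Set the threshold using malaria-negative blood and known weak positives, and let it decide only whether a line is present. The reader inherits the strip's chemistry, in which T2 on its own seems to be the typical signal from malariae and ovale. Raising the cutoff will not help, because a moderate malariae infection can give a darker T2 than heavy falciparum. Your definition would end some children's follow-up at the wrong infection.

1. Count T1, with or without T2, as a falciparum result.
2. Have the software label T2 alone "malaria positive, species unresolved". It contributes to all-malaria incidence, but creates no falciparum event, even a temporary one.
3. Treat those children promptly by national guidelines, with cover for falciparum.
4. Test their spots by PCR for all four species. Date confirmed falciparum events to the visit, and bring ovale cases back to consider antirelapse treatment.
5. If any remain untyped, run the analysis with and without them.

Reports of this cross-reactivity conflict, so compare reader patterns with PCR, species by species, early in follow-up.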